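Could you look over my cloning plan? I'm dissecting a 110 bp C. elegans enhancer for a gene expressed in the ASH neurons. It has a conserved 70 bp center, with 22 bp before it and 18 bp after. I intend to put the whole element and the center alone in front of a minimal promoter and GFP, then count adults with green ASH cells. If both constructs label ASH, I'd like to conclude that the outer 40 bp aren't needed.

Add three 110 bp constructs, replacing the 22 bp flank, the 18 bp flank and both with unrelated sequence of exactly matching length. Compare every construct with the whole element, counting ASH and other neurons separately.

Deletion alone can mislead. With twk-16, removing both flanks leaves dim target labeling plus many extra neurons, but replacing either or both shuts the reporter off. The reason is unresolved, and your enhancer may differ. If your center labels ASH while a replacement doesn't, drop the proposed conclusion and map within the full 110 bp.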